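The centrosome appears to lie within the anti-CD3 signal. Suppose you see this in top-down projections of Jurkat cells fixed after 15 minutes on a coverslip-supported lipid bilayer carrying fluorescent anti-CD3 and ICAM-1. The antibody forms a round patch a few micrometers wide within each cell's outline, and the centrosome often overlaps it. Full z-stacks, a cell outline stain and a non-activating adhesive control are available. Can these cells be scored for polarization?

Most people would open the side views and score the centrosome's position relative to the contact, and that is the correct response here.

A similar picture needs more care when the round object is an anti-CD3 bead. Jurkat cells can engulf beads, so a centrosome next to one does not establish polarization toward a synapse. In this preparation, the stimulus is presented on a flat bilayer supported by a coverslip, which the cell cannot enclose. The plane of contact is known, and a patch beneath a cell naturally falls within its outline when viewed from above.

Score the stacks in the usual way.

1. Use randomly chosen fields, so that cells with striking patches are not favored. Make sure each stack runs from the bilayer to the top of the cells.
2. Locate the bilayer plane from the antibody fluorescence around the cells, and take that plane as zero height.
3. Display xz and yz sections through each centrosome. The projection discards height, so overlap in that view is not enough for a call.
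4. Mark the cell as polarized if both sections show the centrosome in the middle of the contact and down at the bilayer. Mark high or peripheral centrosomes as unpolarized.
5. Where a height limit is needed, set it from the non-activating control and apply it unchanged to the stimulated cells.
6. Include every cell in the chosen fields, and continue until each condition has 70 or more.
7. Consider dividing centrosome height by total cell height as a second readout, because cells become thinner as they spread.

There is no need to add a stain for enclosed targets or to change the stimulus. Keep the preparation, accept central centrosomes at the bilayer as polarized, and report their frequency beside that of the control.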